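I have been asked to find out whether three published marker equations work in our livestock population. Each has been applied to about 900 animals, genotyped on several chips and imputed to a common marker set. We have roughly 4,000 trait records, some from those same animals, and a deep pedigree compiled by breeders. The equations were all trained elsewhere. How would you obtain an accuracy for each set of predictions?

Your predictions come from a chain in which samples are labelled, markers are called, missing genotypes are inferred and marker effects are summed. Parentage is recorded separately. Mistakes anywhere make predictions depart from pedigree expectations, so their estimated heritability, ideally one, can be as low as 0.4.

Begin by fitting each prediction with a mean, a pedigree animal effect and a residual. Audit identities, parents and imputation wherever heritability is clearly reduced.

Next, pair each prediction with the phenotype and its fixed effects in bivariate REML, keeping ungenotyped relatives. Estimate the full genetic and residual covariance matrices, requiring only positive definiteness. Accuracy is the genetic covariance divided by the product of the genetic standard deviations.

The residual matrix matters most. Suppressing the prediction's residual should penalise noisier equations, while suppressing a positive residual covariance should overstate accuracy. These are theoretical effects, which you can examine by refitting with constraints. Adopt those constraints only where the residual variance reaches zero unaided.

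Present heritabilities and standard errors alongside accuracies. With your numbers, standard errors around 0.2 could prevent any ranking.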